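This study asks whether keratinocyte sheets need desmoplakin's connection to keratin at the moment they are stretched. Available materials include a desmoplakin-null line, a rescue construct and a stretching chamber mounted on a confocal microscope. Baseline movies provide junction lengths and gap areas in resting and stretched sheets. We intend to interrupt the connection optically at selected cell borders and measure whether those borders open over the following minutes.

The usual choice would be a covalent photocleavable insert, but PhoCl and PhoCl2c cannot be assumed to release promptly under tension, so an intact border would be uninterpretable. Evidence for that concern is limited to talin, and we will verify separation directly in our own construct.

We will bridge two desmoplakin fragments with AsLOV2(V416L) and Zdk2, labeled with mCherry and YPet. This pair bears moderate loads for minutes in darkness, and V416L slows reconnection between pulses. Sustained loads near 20 pN may exceed its capacity, so analysis requires that unlit sheets withstand our stretch. Neither fragment alone should rescue.

Imaging will use 514 and 561 nm, never 488 nm. Selected borders will receive repeated 458 nm pulses, initially about 3 mW/cm² with four scan iterations, while both labels are followed.

The primary outcome is the change in gap area from baseline, compared with identically lit sheets carrying light-insensitive AsLOV2. Resting and stretched sheets will be analyzed separately. Disconnected junctions may hold until pulled, so stability at rest will not count as dispensability.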